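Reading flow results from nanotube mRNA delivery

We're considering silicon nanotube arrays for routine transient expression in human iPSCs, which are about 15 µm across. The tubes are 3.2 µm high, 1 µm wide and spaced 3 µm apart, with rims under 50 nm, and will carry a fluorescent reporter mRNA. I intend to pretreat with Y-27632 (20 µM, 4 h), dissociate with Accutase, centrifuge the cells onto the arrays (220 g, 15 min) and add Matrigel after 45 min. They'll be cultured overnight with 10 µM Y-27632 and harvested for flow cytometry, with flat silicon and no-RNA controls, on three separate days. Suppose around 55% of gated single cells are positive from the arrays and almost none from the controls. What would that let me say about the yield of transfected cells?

Flow cytometry counts only the cells that reach the instrument, so the first question is whether the arrays kill enough iPSCs to make the survivors a misleading subset. If half were lost, for example, 55% positive would represent only about 28 transfected cells per 100 seeded, ignoring division.

The mechanics make heavy killing unlikely. A 15 µm cell has a buoyant weight of roughly 0.2 nN at 220 g and rests on something like 10 to 20 tubes. That is roughly 10 to 20 pN per tube, well below the nanonewton forces generally needed to puncture a cell. The tubes are also only about a fifth of the cell's diameter in height, so the cell should mostly wrap around them, and the spin resembles routine pelleting. The greater threat to single iPSCs is dissociation-induced apoptosis, which the Y-27632 pretreatment and overnight supplementation address directly. Matrigel then supplies attachment signals after a short delay. Some ordinary replating loss is expected, but there is little reason to predict that the tubes will kill most cells.

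A second possibility is that positive events reflect autofluorescent damaged cells or uptake unrelated to the tubes. To matter, either would have to account for a substantial share of the 55%. Nearly negative no-RNA arrays exclude the first, and nearly negative flat silicon with RNA excludes the second. Provided the signal comes from the encoded protein rather than a dye on the RNA, it also demonstrates cytoplasmic delivery and translation.

The result would support a transfection yield of about 55% of harvested single cells the next day, dependent on the nanotubes and probably representative of a largely viable culture. That is a sound basis for using the arrays for transient expression. If a number per cell seeded is needed for scaling up, it is 0.55 multiplied by the ratio of cells recovered to cells seeded, which requires only a live-cell count at harvest.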